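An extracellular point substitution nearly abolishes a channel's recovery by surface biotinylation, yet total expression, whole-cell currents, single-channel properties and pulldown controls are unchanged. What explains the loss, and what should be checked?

Most likely the substitution removed the lysine that carries most of the biotin label. Sulfo-NHS reagents react with accessible primary amines, and some channels expose only one or two. Unchanged whole-cell current, conductance and open probability imply a normal number of functional surface channels, so the loss is in detection.

Check whether the original residue was a lysine, and map the extracellular lysines on models of both wild type and mutant, discounting those buried or against the membrane. If no lysine was lost, the change may have buried a nearby one, possibly tied it up in a salt bridge, or created a glycosylation site that shields it. A mobility difference that disappears with PNGase F would support glycosylation. An altered antibody epitope is unlikely if the same antibody detects the inputs normally.

The quickest test is to compare wild type and mutant using different chemistry. If the channel is glycosylated, oxidize surface glycans with 1 mM periodate on ice, then label with aminooxy-biotin and aniline. Otherwise, stain unpermeabilized cells for an extracellular epitope or a lysine-free tag such as HA. Equal signals would confirm a labeling artifact, and restoring recovery by adding a lysine elsewhere in the loop would pin down the cause. If neither assay is practical, check for a large surface loss by quantifying confocal colocalization with a plasma membrane marker, confirmed by fractionation, alongside an ER-retained control.

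Use the alternative assay for this mutant's surface expression, and don't report the biotinylation loss as a trafficking defect.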